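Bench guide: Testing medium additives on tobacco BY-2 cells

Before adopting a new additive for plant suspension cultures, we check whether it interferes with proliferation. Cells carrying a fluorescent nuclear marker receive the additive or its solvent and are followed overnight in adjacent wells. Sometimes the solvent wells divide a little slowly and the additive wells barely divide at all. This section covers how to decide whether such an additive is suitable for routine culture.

A quick verdict of "inhibits division" could discard an additive that is harmless in a flask. A compound can make cells vulnerable to fluorescence imaging, and solvent wells cannot reveal this, however carefully their exposure is matched.

1. Check the solvent wells against normal culture growth. Slowness points to imaging or handling stress, although normal growth does not clear the assay.
2. Set up twin plates, each with additive and solvent wells, and film only one. Leaving the other in the incubator is the essential step, because it tests the additive without observation.
3. Count cells from both plates at the same starting and finishing times, so that the readout is independent of filming.
4. Calculate doublings as log₂(final count/starting count), then take solvent minus additive for each plate. Repeat with separate cultures to obtain confidence intervals.
5. Judge suitability by the unfilmed difference, since routine cultures are never filmed. Call the inhibition imaging-dependent only if that interval excludes a loss you would care about.
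6. If imaging is responsible, add shielded wells on the stage to distinguish light from chamber conditions. Correct whichever is at fault and confirm that division recovers.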